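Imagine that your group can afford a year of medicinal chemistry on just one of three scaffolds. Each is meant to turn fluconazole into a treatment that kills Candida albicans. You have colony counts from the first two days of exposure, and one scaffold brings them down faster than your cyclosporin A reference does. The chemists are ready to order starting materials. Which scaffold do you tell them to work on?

Choose from viable counts at 72 h, even if that means repeating the experiment. Plate washed cells daily on drug-free agar, including from cultures that look clear, and subtract the final log₁₀ count from the starting one. Favor the largest drop, looking for at least three logs.

Why make the chemists wait? Fluconazole with cyclosporin can kill impressively on day one and be growing again by day three, so outpacing it says little about durability. Your fastest scaffold might recover too, and you would spend a year optimizing a temporary effect.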